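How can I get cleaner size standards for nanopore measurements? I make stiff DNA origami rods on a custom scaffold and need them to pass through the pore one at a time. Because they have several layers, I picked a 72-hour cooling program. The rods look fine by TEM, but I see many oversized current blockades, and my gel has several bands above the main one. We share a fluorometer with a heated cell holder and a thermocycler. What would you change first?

Shorten the anneal. Multilayer rods may need only 1–4 hours, and keeping finished ones warm probably produces your oversized species. Set both fluorometer wavelengths to 350 nm to watch scattering from fresh folding mixture. Denature at 67 °C and lower the temperature by a degree every 30 minutes. Strong rises identify where folding happens, possibly above 60 °C. For production, denature for 15 minutes, hold at just those temperatures long enough to plateau, then cool straight to 4 °C. Aggregates scatter too, so verify the result by gel and TEM.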